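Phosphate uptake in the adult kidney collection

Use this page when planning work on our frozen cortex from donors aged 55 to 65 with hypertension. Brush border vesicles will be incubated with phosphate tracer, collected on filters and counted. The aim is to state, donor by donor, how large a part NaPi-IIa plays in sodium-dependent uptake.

1. Run BAY-767 in parallel with LC-1 and vehicle. LC-1 inhibits all three SLC34 carriers and here blocks around 20–40 percentage points more than NaPi-IIa-selective BAY-767, so by itself it probably overstates NaPi-IIa.
2. Keep inhibitors at 100 µM, their solubility ceiling, and DMSO at 1% everywhere for comparability.
3. Calculate percent inhibition from NaCl-minus-KCl uptake, so that only sodium-dependent transport counts.
4. Log both results, because they answer different questions. Assuming BAY-767 is still selective at this dose, log its value as minimum NaPi-IIa. Log LC-1's as estimated total SLC34 activity.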